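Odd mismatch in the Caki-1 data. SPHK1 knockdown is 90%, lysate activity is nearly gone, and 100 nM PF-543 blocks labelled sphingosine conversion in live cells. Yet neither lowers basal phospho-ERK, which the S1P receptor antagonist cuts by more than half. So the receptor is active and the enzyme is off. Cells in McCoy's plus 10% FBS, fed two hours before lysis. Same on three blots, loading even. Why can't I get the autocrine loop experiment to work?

Your serum is probably supplying the S1P. FBS contains enough to activate the receptors, so feeding two hours before lysis stimulates ERK whether or not SphK1 works.

Wash twice and leave the cells overnight in McCoy's with 0.1% fatty-acid-free BSA, with no final feed. Compare vehicle, PF-543, knockdown and antagonist, adding 100 nM S1P for 5 to 10 minutes to duplicate wells.

- If PF-543 and knockdown now lower phospho-ERK and S1P restores it, serum was masking your loop.
- If only the antagonist works, suspect SphK2-derived S1P or an off-target effect. Try SPHK2 knockdown and an unrelated antagonist.
- If none lowers it but added S1P raises it, there is probably little autocrine drive to ERK.

If starvation upsets the cells, use charcoal-stripped FBS.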